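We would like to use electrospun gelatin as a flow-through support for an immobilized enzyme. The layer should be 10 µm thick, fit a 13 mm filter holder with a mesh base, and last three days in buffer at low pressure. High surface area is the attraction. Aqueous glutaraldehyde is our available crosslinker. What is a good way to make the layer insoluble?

Best answer: The property you value depends on tiny strands staying separate during a treatment that brings water with it. Soluble strands coalesce when damp, trading away surface area. Dipping would dissolve your mat, and even vapor can fuse it, costing you both flow and room for enzyme.

Use vapor, but spin the gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers, about 175 µm. Give the pair 90 minutes over 25% glutaraldehyde in a closed chamber in the hood. Don't be alarmed when the underside becomes a film. The gelatin keeps its fibers, probably because the PVP captures moisture. Seat the dry stack in the holder, then soak out the backing before applying pressure. Filtration is an untested use, so compare fiber images and flow with those of an unbacked mat before committing your enzyme.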